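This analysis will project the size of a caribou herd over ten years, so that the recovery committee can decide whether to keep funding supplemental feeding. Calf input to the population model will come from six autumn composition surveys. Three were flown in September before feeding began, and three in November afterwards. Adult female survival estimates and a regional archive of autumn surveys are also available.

Ratios will be standardized to 15 October before projection. Later counts can read higher despite calf deaths, possibly because mothers join visible groups late, and the model would compound that into a false feeding benefit. Because feeding coincides with the schedule change, we will estimate the daily slope b from the archive, accounting for year, herd and population phase. Each ratio will have b × (survey day − reference day) subtracted. Projections will be rerun at both confidence limits of b, with sampling error. If the advantage disappears, we will report it as unestablished.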